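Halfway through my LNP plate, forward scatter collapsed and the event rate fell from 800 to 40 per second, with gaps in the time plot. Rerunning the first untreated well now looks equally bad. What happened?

You most likely have a partial clog in the sample probe or flow cell. The falling rate and gaps fit disrupted flow, and the previously good well failing points to the instrument. Stop the plate and keep it cold and dark.

1. Check the sheath level, waste tank, caps and connections, since an empty tank or pressure leak can look identical. Refill and purge any air from the sheath filter.
2. Prime or backflush twice, then run QC beads. Immediate recovery suggests a bubble or a loose plug.
3. If they still look bad, run the approved cleaner, typically 10% bleach, for 5 to 10 minutes, then water for as long, and retest.
4. If that fails, try beads in tube mode. Good results there locate the fault in the plate loader. Otherwise, ask the core staff to clean or replace the probe.

Once the beads look normal, resuspend and rerun that untreated well. If it alone stays bad, the cells have probably settled, run low or deteriorated.

Before resuming, filter the samples through 40 µm mesh, ideally in buffer with 2 mM EDTA, and enable mixing between wells. Keep data acquired before the time plot became unstable, and reacquire the rest with controls. If repair must wait, fix all remaining samples and controls in 2% formaldehyde for 15 minutes, wash and refrigerate.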